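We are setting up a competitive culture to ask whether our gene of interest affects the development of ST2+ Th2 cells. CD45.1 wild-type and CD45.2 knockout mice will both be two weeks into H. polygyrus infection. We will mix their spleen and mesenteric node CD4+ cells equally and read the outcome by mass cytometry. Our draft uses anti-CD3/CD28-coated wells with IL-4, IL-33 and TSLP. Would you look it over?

Switch to uncoated wells and add no activating antibodies. Th2 cells primed by this infection acquire ST2 with just IL-2 and IL-33. Anti-CD3/CD28 makes ST2+ cells rarer and fewer even when IL-33 is supplied, so your wild-type baseline could be too low to reveal a defect.

Record each genotype's starting Th2 frequency, since the knockout might also affect priming. Then plate the mixture in 12-well plates at 0.5 million cells/mL, using 1.2 mL of RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Give 100 U/mL human IL-2 plus 25 ng/mL mouse IL-33 immediately.

Remove IL-4, which is unnecessary. TSLP raises yield only when paired with IL-25, each at 25 ng/mL. I would skip both because that population is less well described.

Keep one control in IL-2 alone and another with anti-CD3/CD28. On day five, count viable cells before staining, then calculate GATA3+ST2+FOXP3− output per input Th2 cell for each genotype. Put CCR8 and KLRG1 in the panel to check the tissue-like phenotype.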